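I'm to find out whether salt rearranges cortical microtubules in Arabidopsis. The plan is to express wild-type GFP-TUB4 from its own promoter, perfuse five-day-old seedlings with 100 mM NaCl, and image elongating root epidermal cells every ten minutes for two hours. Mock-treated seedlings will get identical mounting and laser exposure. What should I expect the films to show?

Light damage is the usual worry in a time course, but the mock seedlings get the same exposure, so I won't mistake it for a salt response. I'm less sure about watching a structure through a tagged copy of one of its building blocks. I will see the structure only if the cell builds with that copy. A promoter gets the protein made, but assembly is a separate step, and tissues can differ in what they accept. Whatever is left out still glows, as a haze that looks much like the remains of a dismantled structure.

Here the building block is GFP-TUB4, and it happens that the wild-type fusion enters microtubules in shoots but stays cytosolic in roots. So I should expect diffuse green cells with or without salt. I might report that salt changes nothing, or decide that mounting had destroyed the arrays, while unlabelled microtubules were rearranging unseen.

The construct needs Thr166 changed to alanine, counting from tubulin's own first methionine. T166A gives strong root labelling, probably because the protein escapes phosphorylation there, although that is unproven in plants. No growth defects are reported with the native promoter, so I'll keep about 1.5 kb of it, with GFP at the N-terminus. Before adding any salt, I'll examine elongating root cells in about ten independent lines, and choose ones with distinct filaments, little background, and roots that grow like those of untransformed plants.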